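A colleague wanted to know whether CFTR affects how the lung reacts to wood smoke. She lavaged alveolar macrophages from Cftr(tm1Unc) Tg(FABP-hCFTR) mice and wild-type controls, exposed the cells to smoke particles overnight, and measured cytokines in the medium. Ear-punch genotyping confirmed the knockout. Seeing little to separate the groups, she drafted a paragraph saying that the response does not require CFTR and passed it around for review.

The conclusion does not follow, because these macrophages probably contain CFTR. The strain's human rescue transgene, although meant for the intestine, is also expressed in macrophages, and genotyping cannot reveal that. Whether it restores function is unproven, but it could hide an effect. She should repeat the exposure using Cftr-null donors without the transgene and their wild-type littermates. In the lavaged cells, she should confirm deficiency by RT-PCR for both mouse and human CFTR, and with an antibody recognizing both. Meanwhile, her paragraph should say "lacking mouse Cftr but probably expressing human CFTR."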